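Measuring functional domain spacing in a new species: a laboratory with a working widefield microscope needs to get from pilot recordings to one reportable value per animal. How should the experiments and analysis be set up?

Use two or three pilot animals to establish a reproducible map, then freeze the protocol and report each animal's mean wavelet spacing.

1. Calibrate with a ruler at the focal plane. Aim for at least ten pixels per cycle and a window spanning four or more cycles.
2. Start with intrinsic signals under roughly 630 nm light, which requires no labeling. Calcium imaging gives stronger signals if expression works in the species.
3. Collect 20 to 40 randomized trials per stimulus, including blanks, under stable anesthesia.
4. Compare odd-trial and even-trial maps, keeping regions that agree and masking vessels and edges.
5. Estimate the period from minimally filtered maps, by hand and by Fourier spectrum. Search with Morlet wavelets from half to twice that value, keeping filter cutoffs outside this range.
6. Run synthetic patterns and shuffled trials through the whole pipeline. Filtered noise also yields a spacing, so require real maps to exceed the shuffled power. Wavelets may also fit the mask's edges, so unless many cycles are obvious, check that real spacings differ from those of a uniform map in each animal's mask (a smooth decay with matched noise if you subtract the mean).
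7. Fix the settings and exclusion rules, then record about five to eight animals. Report each mean with the analyzed area and a confidence interval from resampling trials.

If the domains turn out to be isolated or irregular patches, use nearest-neighbor distances between centers instead, since there may be no true period.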